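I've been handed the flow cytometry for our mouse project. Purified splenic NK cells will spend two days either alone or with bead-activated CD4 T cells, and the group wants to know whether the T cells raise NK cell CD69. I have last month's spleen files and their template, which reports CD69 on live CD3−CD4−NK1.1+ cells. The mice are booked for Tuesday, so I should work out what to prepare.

I need a tracking dye. Human NK cells cultured with activated T cells can acquire CD3, sometimes over a third of them, and turn CD4-dim. If mouse cells do likewise, this template discards real NK cells, probably those stimulated by contact. I'll check purity, label the NK cells with CFSE before mixing, and use that batch in both conditions. Then I'll read CD69 on live CFSE-positive singlets, whatever their CD3 or CD4. Since I'm extrapolating from humans, I'll also count how many labelled cells the old template rejects.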